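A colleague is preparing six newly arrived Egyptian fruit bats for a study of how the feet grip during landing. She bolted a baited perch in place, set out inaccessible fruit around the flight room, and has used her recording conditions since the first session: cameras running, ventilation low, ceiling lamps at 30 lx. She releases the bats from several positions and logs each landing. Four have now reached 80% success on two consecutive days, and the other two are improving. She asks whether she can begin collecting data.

Egyptian fruit bats seem to learn where a perch is largely by sight, so the light available during their first sessions matters. When a study calls for near darkness, around 1 lx or less, naive bats trained under test conditions may fail to learn the task. Such a study needs training to criterion at about 28 lx, followed by retraining at the dim level.

Here the recording conditions are 30 lx. These bats have been able to see the room from the start, and they will be filmed in the same light. Training under recording conditions was the right choice, and it has also accustomed them to the equipment. There is no reason to add a second stage.

She can start recording the four qualified bats now. The other two should continue on the same schedule and join once each reaches 80% on two consecutive days. She should keep the perch fixed, go on varying the release positions, and leave the inaccessible fruit out so that smell does not single out the target.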